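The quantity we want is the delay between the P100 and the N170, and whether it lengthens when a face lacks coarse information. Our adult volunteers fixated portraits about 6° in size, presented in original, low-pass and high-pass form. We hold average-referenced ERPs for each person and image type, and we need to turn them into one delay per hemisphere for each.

First secure a true P100 by measuring at PO7 and PO8 and verifying a positive peak for each image type separately. The reason follows from the definition:

Delay = N170 latency − P100 latency.

Any P100 timing error thus enters the delay with its sign flipped. An error shared by all conditions cancels when delays are compared, but one confined to high-pass portraits survives.

Such an error can arise because fine detail evokes an early negativity, which may outweigh the P100 at O1, Oz and O2. A search for the maximum there can land on a later rebound, falsely shortening the delay. Averaging over image types can bury the warning sign. Evidence for this reversal is uneven, so inspect those three sites too.

A truncated window also creates timing errors. Extend 60 to 140 ms until it comfortably holds every condition's P100. High-pass peaks may lead or lag, and be weaker or stronger, depending on the lab.

Finally, subtract the latency of the highest local maximum from that of the following N170 trough, found at P7 or P8 on the same side between 130 and 200 ms.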